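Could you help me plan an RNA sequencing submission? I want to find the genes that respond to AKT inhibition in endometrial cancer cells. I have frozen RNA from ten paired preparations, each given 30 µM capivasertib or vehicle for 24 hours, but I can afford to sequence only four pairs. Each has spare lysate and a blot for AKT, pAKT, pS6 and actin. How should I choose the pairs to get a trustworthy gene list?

Choose by downstream inhibition, because this treatment can lower total AKT, and picking pairs with matching AKT bands might bias your gene list toward weak responses. Express each band relative to actin, then to its paired vehicle. Set cutoffs beyond vehicle variation using about three pilot experiments. Let those define pAKT's direction too, since it generally rises with ATP-competitive inhibitors but occasionally falls. Qualify every pair with even actin and reduced pS6, confirmed by pPRAS40, whether total AKT has dropped or held steady. Then sequence four qualifying pairs chosen at random.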